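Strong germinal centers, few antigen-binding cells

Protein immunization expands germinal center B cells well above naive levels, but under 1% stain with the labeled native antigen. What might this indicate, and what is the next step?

Most likely your stain is undercounting. Germinal center (GC) B cells have reduced surface BCR, and many bind too weakly to retain a monomeric probe. Still, under 1% is low for a protein immunization, so the response may also be directed at something else.

I would consider these causes, in order:

- The probe is insensitive or damaged by labeling. Use site-specifically biotinylated antigen, tetramerized at 4:1 on streptavidin-PE and streptavidin-APC separately. Titrate, stain for 30 to 60 minutes on ice, and count double positives.
- The cells recognize non-native antigen. Proteins can unfold in adjuvant or be cleaved in vivo, exposing epitopes your probe lacks. Check the formulated protein with a conformational antibody, and stabilize it or switch adjuvant if needed, especially from Freund's.
- A tag, scaffold or contaminant is dominant. Remove or mask the extra domains, and repurify by size exclusion.
- The adjuvant is driving unrelated GCs. Compare with adjuvant alone, since naive mice cannot control for this.

Your next step is to validate the probe on beads coated with a conformation-specific antibody, or on cells with a known cognate BCR. The same day, run a serum ELISA against native antigen, denatured antigen and an unrelated protein with the same tag and expression host. Capture the native protein, because direct coating can unfold it. Strong native titers point toward a detection problem, whereas mainly denatured or tag reactivity implicates the immunogen.

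Then repeat the stain at about days 10 and 21, including a probe made from the exact immunogen. A rising frequency would fit affinity maturation bringing cells above your detection threshold. Add the probe before the other antibodies, since anti-Ig reagents can interfere with binding.

If it remains unclear, sort single probe-negative GC cells, express 20 to 30 antibodies, and test them in a multivalent format against each antigen form. Serum only indirectly reflects GC specificity, so this is the most direct test.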